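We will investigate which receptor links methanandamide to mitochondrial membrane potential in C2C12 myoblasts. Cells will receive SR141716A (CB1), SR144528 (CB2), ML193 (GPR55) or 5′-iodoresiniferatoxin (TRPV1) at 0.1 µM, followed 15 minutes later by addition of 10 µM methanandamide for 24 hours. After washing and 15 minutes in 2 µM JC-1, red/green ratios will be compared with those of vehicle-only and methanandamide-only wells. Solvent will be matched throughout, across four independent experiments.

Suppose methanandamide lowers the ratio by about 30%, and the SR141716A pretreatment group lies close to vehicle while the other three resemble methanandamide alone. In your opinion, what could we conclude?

I start with the methanandamide. Some will bind serum proteins and plastic, but it resists hydrolysis and should reach its receptors similarly across groups. JC-1 then enters the washed cells and forms red aggregates in polarised mitochondria, leaving green monomer elsewhere. Detached cells are left behind, and the ratio largely cancels cell number, so I read the fall as depolarisation among attached cells.

Could SR141716A raise the ratio independently? There are no antagonist-only wells, and it is an inverse agonist. However, it would need to lift the ratio by about 43% to turn 0.7 into 1.0. That seems unlikely at 0.1 µM, since its off-target effects generally need micromolar concentrations, and a large inverse-agonist effect would itself implicate CB1. Antagonist-only wells would confirm this cheaply.

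I also wonder whether enough of each other antagonist reaches its target. At 0.1 µM, ML193 in particular may block incompletely, which weakens its negative result but leaves the near-complete rescue intact.

I would conclude that methanandamide lowers mitochondrial membrane potential in these myoblasts most likely through CB1. The results give no evidence for a contribution from CB2, GPR55 or TRPV1, although they do not strictly exclude one.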